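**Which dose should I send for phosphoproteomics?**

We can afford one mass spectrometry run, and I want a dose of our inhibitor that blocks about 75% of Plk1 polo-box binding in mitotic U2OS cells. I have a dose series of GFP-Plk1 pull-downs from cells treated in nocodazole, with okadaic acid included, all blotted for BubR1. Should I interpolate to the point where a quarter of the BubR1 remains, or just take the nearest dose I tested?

**Best answer**

Recalibrate first, because that dose might give only a 50% block. BubR1 needs priming by Cdk1, whose activity probably sags when Plk1 is inhibited. This can cost you around half the band without competition, even with both of your additives.

Reprobe for PBIP1/CENP-U, whose docking site Plk1 makes itself. Resolve the upper, phosphorylated band, subtract background and divide by precipitated GFP-Plk1. Divide that ratio by its vehicle value to get F, and aim for F near 0.25.

Before booking the run, test that dose on a Plk1 mutant shown in vitro to resist your inhibitor while still binding phosphopeptide. F should remain close to 1, and any drop is indirect or off-target. Also inspect the upper PBIP1 band in your wild-type inputs, since the mutant can maintain its own priming. If that band weakens, shorten the exposure or dose lower.

The evidence here is thin and groups have had differing results. Blotting BubR1 on the mutant will show whether your original curve was affected.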